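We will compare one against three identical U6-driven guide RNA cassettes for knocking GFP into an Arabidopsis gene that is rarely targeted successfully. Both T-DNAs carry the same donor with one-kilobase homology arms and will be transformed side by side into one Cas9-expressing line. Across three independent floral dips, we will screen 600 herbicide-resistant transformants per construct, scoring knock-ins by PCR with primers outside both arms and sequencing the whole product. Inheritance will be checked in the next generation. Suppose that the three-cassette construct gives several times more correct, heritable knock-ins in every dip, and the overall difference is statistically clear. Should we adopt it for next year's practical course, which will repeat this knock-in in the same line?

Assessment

Three identical cassettes give you direct repeats, which can recombine in Agrobacterium or attract silencing in the plant. Either would tend to lower guide production and erode the advantage of the larger construct. In the outcome you describe, that construct wins in every dip with any such losses already included. The guide is also needed only until the knock-in has formed, so later silencing cannot undo an edit.

A more serious question is whether the positives are real. Randomly integrated donor lacks the sites for primers outside both arms, so it should not give the full product. A copied junction or a PCR chimera can occasionally mimic targeting, and an event confined to leaf tissue can give a real product that never reaches the seed. However, you are sequencing across both junctions and checking inheritance, and the donor is the same in both groups. Such artefacts are very unlikely to create a repeated, severalfold difference.

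Rare events also mean small counts. If the rate were one percent, 600 transformants would give about six knock-ins, give or take two or three, so a modest difference would mean little. But you are supposing a statistically clear difference that recurs in three independent dips, which makes one lucky batch a poor explanation. Each transformant generally carries its own insertion too, so position effects average out over hundreds of plants.

That leaves how far the result carries. Extra guide might not help at another locus, or in a line where Cas9 is limiting, and the comparison does not prove that guide abundance causes the gain. Your course will repeat the same knock-in in the same line, though, so you will have measured exactly what you need, whatever the mechanism.

Yes, given that result, adopt the three-cassette construct for the course. I am confident that this comparison is a sound basis for choosing it.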